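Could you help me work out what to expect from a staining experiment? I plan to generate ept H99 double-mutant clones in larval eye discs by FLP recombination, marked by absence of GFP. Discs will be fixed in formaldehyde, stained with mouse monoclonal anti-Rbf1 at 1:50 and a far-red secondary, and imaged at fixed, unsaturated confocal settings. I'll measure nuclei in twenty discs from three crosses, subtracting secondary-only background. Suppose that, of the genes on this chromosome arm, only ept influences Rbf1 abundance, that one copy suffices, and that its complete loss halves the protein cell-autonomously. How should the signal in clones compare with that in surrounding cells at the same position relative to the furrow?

Let's put the genotypes side by side. Our GFP-negative clones have no functional ept, while their neighbours have one or two copies. Since one copy suffices, both kinds of neighbour sit at 100%, and fully depleted clone cells sit at 50%.

We might worry that H99, which removes reaper, hid and grim, changes Rbf1 itself. But it lies on the same arm, where we have supposed that only ept affects Rbf1 abundance. It therefore contributes no difference of its own.

Could inherited Ept protein hide the loss? Clones induced early have a few days to grow, at roughly ten hours per division. Four or five divisions leave about 3–6% of the starting protein even without degradation, against the 50% that we know suffices. Carryover should matter mainly in tiny, recent clones.

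Next we ask whether the stain is proportional. Neighbouring nuclei share the same fixation and antibody bath, and the detector is unsaturated. Even if the antibody saturates its epitopes, half as many epitopes give half the signal. Secondary-only subtraction does miss nonspecific primary binding, but if that were roughly 10–20% of the neighbours' signal, our ratio would only move to 0.55–0.60. It would have to dominate the staining to hide the drop.

We should expect clone nuclei to show about half the background-subtracted signal of surrounding nuclei at the same position relative to the furrow, perhaps slightly more. The drop should follow the clone boundary, with heterozygous cells and twin spots looking alike.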